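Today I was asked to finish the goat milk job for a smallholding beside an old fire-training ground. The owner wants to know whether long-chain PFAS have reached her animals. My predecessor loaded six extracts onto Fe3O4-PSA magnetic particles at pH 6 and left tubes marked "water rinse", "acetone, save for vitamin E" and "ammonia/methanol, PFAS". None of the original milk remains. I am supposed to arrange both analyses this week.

Those labels assume that the particles act like a weak anion-exchange cartridge, keeping the acids until base arrives. I cannot rely on that. Their grip seems to be partly electrostatic and partly hydrophobic, and half a minute in plain acetone can remove most long-chain PFAS. The tube marked for PFAS probably holds leftovers and could give the owner false reassurance.

So the acetone goes to the PFAS laboratory, in polypropylene with no PTFE or other fluoropolymer in the closure. Vitamin E probably dissolved there too. I will ask whether a measured portion can be spared for it, and if not, PFAS takes priority.

The evidence for these particles is narrow, and the distribution between successive tubes is an inference. Before shipping, I will repeat the sequence on blanks and on spiked and unspiked shop milk, adding labelled standards only after elution so they cannot mask losses. For every fraction, recovery is 100 × (amount found − unspiked amount) / amount added, corrected for the aliquot. Until then I am discarding nothing.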